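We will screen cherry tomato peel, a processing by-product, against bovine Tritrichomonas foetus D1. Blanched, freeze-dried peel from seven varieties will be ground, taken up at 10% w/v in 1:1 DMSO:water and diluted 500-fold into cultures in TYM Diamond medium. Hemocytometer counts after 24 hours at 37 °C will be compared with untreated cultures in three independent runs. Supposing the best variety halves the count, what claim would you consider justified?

Let's work out what the parasites actually meet. Our 10% stock is 100 mg/mL, so a 500-fold dilution gives 200 µg/mL of peel, and the 50% DMSO falls to 0.1%.

The untreated cultures lack that solvent, so could it explain the result? We would need 0.1% DMSO to remove a sizeable share of a day's growth. That is a routine, well-tolerated level for trichomonads, and appreciable inhibition would be expected only at roughly ten times as much or more. All seven varieties also carry the same solvent, so any with near-normal counts would show directly that it does little. A vehicle tube is a tidy addition, but it is unlikely to change our answer.

Could the powder interfere in a trivial way? At 0.02% w/v, it should barely alter the pH or osmolarity of a rich medium, and peel fragments are readily distinguished from flagellates under the microscope. Neither effect plausibly halves the count.

We then need to word the endpoint correctly. These cells divide several times in 24 hours, so ending with half as many could mean just one lost doubling, without any killing.

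We can justifiably claim that peel from the best variety, at 200 µg/mL, inhibited growth of T. foetus D1 in vitro, giving about 50% fewer parasites than untreated cultures after 24 hours. That is a sound screening hit worth a dose-response follow-up, although it doesn't yet identify the active compound or establish selectivity or efficacy in cattle.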